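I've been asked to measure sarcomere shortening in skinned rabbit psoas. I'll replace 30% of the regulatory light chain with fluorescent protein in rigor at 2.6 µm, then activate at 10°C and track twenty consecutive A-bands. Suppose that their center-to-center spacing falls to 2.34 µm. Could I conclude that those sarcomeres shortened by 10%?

My label has to work its way into a partly crowded structure, and such labels tend to collect where entry is easiest. Rigor exchange can enrich light chain outside overlap, near the thick filament's middle, probably for that reason. Accounts from different labs conflict, so I'd check the profile before ever comparing amounts between zones.

The bias may well arise here too. But to mislead me, it would have to change the distance between repeats. Each A-band marks one sarcomere whether it glows evenly or mainly at its middle, and symmetrical enrichment leaves its center where it was.

I'll measure the spacing as usual, with no labeling correction. A fall from 2.6 to 2.34 µm would mean 10% average shortening.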